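Dear student,

When does a failure to bind mean that there is nothing to bind to? Consider nanoparticles bearing a few biotin tags on tethers no longer than their dense polymer coat. Even excess streptavidin, which grips biotin tightly, can leave most particles empty, probably because neighbouring chains bury the tags.

Or consider a blot of oxidant-treated cells, where a protein seems to disappear from its usual position. Chemical reduction after separation can reveal it in that very place, probably by undoing a modification that excluded the antibody. In each case, poor access passes for scarcity. Now to your plan.

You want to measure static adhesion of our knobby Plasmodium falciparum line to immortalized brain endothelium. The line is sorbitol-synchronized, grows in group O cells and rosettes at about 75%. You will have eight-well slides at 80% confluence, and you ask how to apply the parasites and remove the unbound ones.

Your cells, too, will have close neighbours over their binding sites, and a site that cannot touch its partner goes uncounted. Think of the adhesin PfEMP1 as the biotin, and the rosetted red cells as the coat. An hour with trophozoites could label an adhesive line a nonbinder, probably through such shielding.

Unlike the blot, however, your cells won't stay uncovered. Broken rosettes reform immediately, purified mature cells stick to one another, and heparin can block adhesion itself.

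So arrange contact before the rosettes exist. Put 500 µL of unpurified rings in each well, at 5% parasitemia and 1% hematocrit in heparin-free endothelial medium. Incubate overnight at 37°C in 5% CO₂, until they are pigmented trophozoites. They hold on weakly, so remove the chambers and support the slide face down in warm, bicarbonate-free RPMI for 30 minutes before fixing. Not every lab finds an improvement, so please run a one-hour trophozoite slide too, washed identically.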